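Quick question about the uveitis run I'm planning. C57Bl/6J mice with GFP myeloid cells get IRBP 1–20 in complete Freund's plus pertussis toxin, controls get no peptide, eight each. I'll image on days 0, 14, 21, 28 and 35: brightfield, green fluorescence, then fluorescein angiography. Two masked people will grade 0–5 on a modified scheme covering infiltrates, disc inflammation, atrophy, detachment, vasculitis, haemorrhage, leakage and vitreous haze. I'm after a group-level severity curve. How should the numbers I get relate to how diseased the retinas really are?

Let's follow a mouse through the procedure and ask what else could earn it a score. Adjuvant and pertussis toxin can stir up myeloid cells and loosen vascular barriers, but both groups get them, and any background should be small beside real retinal vasculitis. GFP only reports cells, and fluorescein could swamp it, but we inject the dye last and leave at least a week for clearance. Dilating drops and contact gel should do little to the retina itself.

Anaesthesia deserves a closer look, because a cold mouse with an uncovered eye can develop corneal and lens clouding that resembles vitreous haze. To distort our curve, this would have to be frequent and worse in one group or at particular visits. With warming, lubrication and prompt imaging it should be minor, and the controls will show us if it isn't.

Then there is the scheme itself. Could the images misrepresent the tissue? We will miss some peripheral lesions and microscopic infiltrates, and may misgrade individual eyes. To mislead us at group level, though, most disease would have to lie out of view, or our features would have to be unrelated to it. This model prominently affects the disc and retinal vessels, and infiltrates, leakage and atrophy are direct signs of its pathology. It is also usually mild to moderate in this strain, so haze should seldom hide the fundus.

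We should therefore expect the grades to track real severity well enough for your curve, broadly agreeing in rank with histology. Controls should stay near zero, while immunized mice should begin rising around day 14 and peak at roughly days 21–28, then plateau or ease. The scale is ordinal, so a 4 isn't twice a 2, and late scores can include lasting damage as well as active inflammation. The plan is sound as it stands.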